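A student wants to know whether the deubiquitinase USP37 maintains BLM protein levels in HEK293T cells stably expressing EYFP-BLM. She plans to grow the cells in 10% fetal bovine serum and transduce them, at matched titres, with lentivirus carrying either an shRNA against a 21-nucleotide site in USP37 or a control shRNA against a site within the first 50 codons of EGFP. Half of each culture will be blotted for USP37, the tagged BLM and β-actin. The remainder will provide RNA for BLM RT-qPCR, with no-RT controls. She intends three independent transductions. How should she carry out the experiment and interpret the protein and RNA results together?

The tagged protein begins as a single transcript encoding both EYFP and BLM, so cleavage anywhere along it removes the source of the whole fusion. Standard EYFP differs from EGFP at a few positions from about codon 64 onward, and their first 50 codons are identical. The control shRNA will therefore silence EYFP-BLM. An effective hairpin could remove roughly 70–90%, enough to match or exceed any loss caused by USP37 depletion.

The USP37 hairpin might also affect BLM through partially matched transcripts. Such effects are usually weaker than a perfect match, and a second hairpin or resistant USP37 rescue would address them.

At measurement, BLM primers count both fusion and endogenous transcripts, whereas the tagged band reports only the fusion. Untouched endogenous RNA could thus obscure the control's silencing, and neither actin nor no-RT controls would expose it.

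As planned, USP37-depleted cells will probably show more BLM RNA and similar or more tagged protein than the control, falsely suggesting that USP37 is irrelevant or suppresses BLM. She should substitute a non-targeting hairpin checked against the entire construct, include untransduced cells, confirm USP37 depletion, and add primers spanning the EYFP-BLM junction. With those changes, lower protein with unchanged RNA supports post-transcriptional maintenance by USP37, with faster loss in a cycloheximide chase establishing stabilization. Parallel falls in RNA and protein suggest a transcript-level effect, while no change despite good knockdown argues against a requirement under these conditions.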